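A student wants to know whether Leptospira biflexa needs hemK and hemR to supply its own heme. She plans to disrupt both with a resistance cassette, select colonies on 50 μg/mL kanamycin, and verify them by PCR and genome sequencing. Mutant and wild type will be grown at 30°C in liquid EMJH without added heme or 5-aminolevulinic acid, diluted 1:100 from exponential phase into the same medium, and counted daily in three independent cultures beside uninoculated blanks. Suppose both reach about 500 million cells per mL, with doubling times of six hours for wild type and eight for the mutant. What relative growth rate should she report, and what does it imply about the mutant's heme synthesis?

During exponential growth, the specific growth rate equals ln 2 divided by the doubling time. Leptospira is aerobic and needs heme for its respiratory cytochromes, so sustained growth without a heme supply requires the cells to make it. L. biflexa has its own biosynthetic pathway. HemK and HemR are a sensor kinase and response regulator that control heme metabolism genes, and they do not themselves catalyse any step of synthesis.

Could heme or 5-aminolevulinic acid brought in with the inoculum sustain a mutant that made none? That would require a large reserve, but the starter culture was already growing in unsupplemented medium. Regrowth after a 1:100 dilution then takes at least six to seven doublings, reducing any inherited heme per cell to about 1% or less of its starting level. Cells living on that reserve would slow progressively and stop at a low density. This mutant reaches the same 500 million cells per mL as wild type, so carryover cannot reasonably explain its growth.

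The wild-type rate is 0.693/6, or about 0.116 per hour, and the mutant rate is 0.693/8, or about 0.087 per hour. She should report a relative growth rate of 0.75, meaning that the mutant grows 25% more slowly, together with the variation among her three cultures. The doubling time is 33% longer, which is a different way of expressing the same change.

The mutant still makes enough heme to reach full density, so hemK and hemR are not essential for heme synthesis under these conditions. Its slower growth is consistent with lower or less well regulated expression of the pathway, although the growth ratio is not a measurement of heme output.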